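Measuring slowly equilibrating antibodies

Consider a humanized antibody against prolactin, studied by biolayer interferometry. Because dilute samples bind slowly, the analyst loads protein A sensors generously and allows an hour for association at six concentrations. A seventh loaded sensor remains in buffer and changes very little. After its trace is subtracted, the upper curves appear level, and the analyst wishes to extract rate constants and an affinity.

A horizontal trace establishes only that the net signal has stopped changing. With certain antibodies, antigen binding promotes detachment from protein A, so incoming antigen may be masked by outgoing complexes. The seventh sensor carries only free antibody and therefore understates the loss. Fitting such curves yields amplitudes that are too small and observed rates that are probably too large.

Two experiments resolve the ambiguity. In the first, equally loaded sensors spend up to two hours in the most concentrated prolactin solution, a control protein, or buffer, while a control antibody is also exposed to prolactin. Induced release appears as a raw signal that descends faster than the buffer trace for the cognate pair alone. The two traces need not cross.

In the second, the concentration series is repeated with antibody bonded covalently to amine-reactive sensors. Agreement in shape and constants validates the capture assay. Where release occurs, the covalent results should be used. The frequency of this behavior is unknown, and isotype does not predict it, so each antibody and antigen combination requires verification.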